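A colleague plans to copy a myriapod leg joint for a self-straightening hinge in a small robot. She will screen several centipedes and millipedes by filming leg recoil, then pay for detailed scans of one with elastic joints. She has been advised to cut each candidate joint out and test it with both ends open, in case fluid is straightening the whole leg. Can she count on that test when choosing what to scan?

Yes. A joint that recoils fast with both ends open is elastic, because open segments cannot hold pressure. The test separates animals that whole-leg films confuse: Lithobius forficatus joints remain quick in isolation, while those of a Spirostreptus millipede do not extend, despite the lively recoil of its detached legs. Without it, she could reproduce a joint faithfully and get a hinge that stays folded.

She should apply it to every candidate, regardless of coxa shape. Working on fresh material kept in 1× PBS, she should cut the two adjoining segments at half their length, mount the piece without blocking either end, and film a few equal bends. Passing does not mean that the animal makes no use of hydraulics, but her design only requires that a spring be present.

To locate that spring, she should slit the membrane from below until just the dorsal hinge joins the segments, and retest. In Lithobius, very little extension survives this cut. She should then choose a species whose open joints spring back and send an undamaged joint for scanning.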